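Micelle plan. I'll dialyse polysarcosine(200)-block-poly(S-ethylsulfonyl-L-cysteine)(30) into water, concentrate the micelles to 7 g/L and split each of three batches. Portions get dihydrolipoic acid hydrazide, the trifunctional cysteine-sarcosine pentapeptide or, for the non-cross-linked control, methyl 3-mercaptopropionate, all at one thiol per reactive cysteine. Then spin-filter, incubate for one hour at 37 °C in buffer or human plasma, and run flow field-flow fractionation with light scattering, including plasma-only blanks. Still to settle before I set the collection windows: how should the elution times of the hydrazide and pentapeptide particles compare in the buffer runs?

Retention in flow field-flow fractionation follows hydrodynamic size, so I need to ask whether either linker changes that. Both portions come from the same preassembled micelles, with the same number of chains per particle and the same long polysarcosine corona. The linkers react within cores that already exist.

Could the bulkier pentapeptide swell the core? At equal thiol, I add about ten trifunctional peptides or fifteen bifunctional hydrazides per chain. The mass difference is roughly a few kilodaltons on a chain of about twenty. Because the hydrated corona accounts for most of the particle's volume, I would expect only a few percent difference in radius, small against the likely peak width.

Could it instead bridge micelles? That would produce a later shoulder, but it requires reactive cores to meet through two dense coronas of 200-residue chains. A pentapeptide is far too short to span those, so appreciable bridging at 7 g/L is unlikely.

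I expect the hydrazide and pentapeptide particles to elute at essentially the same time in buffer, with largely overlapping peaks. I would use one collection window for both, set from the full peak width for each parent batch.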